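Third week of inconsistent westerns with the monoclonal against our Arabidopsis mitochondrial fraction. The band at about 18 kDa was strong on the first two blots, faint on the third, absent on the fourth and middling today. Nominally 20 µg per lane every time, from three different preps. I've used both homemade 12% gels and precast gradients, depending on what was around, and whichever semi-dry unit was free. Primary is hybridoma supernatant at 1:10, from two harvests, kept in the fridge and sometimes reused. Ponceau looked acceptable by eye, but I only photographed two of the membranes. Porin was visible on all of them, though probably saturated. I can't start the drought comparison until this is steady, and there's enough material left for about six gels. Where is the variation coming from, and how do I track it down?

I'd suspect the primary first, since harvests differ in titre and reused 1:10 supernatant weakens, which fits the early decline. Next comes transfer, because an 18 kDa protein can pass through the membrane and your gels and blotters vary. Prep purity or degradation is third. Saturated porin can't exclude either of those.

Spend one gel on two identical halves, each with all three preps at 20 µg. Transfer to 0.2 µm PVDF with a second membrane behind it, and photograph the Ponceau. Probe each half with a fresh dilution of a different harvest, and image them together. A difference between halves implicates the harvest, while the same lane pattern on both implicates the preps. Signal on the probed backing membrane means you should shorten the transfer. If everything is strong and even, reuse or equipment switching was the likely cause.

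Then stick to one gel type, blotter and programme. Freeze the better harvest in single-use aliquots. If the preps differ, re-assay their protein, use fresh protease inhibitors and store aliquots at −80 °C. If transfer stays erratic, use a wet tank with 20% methanol.

Use a second gel for 2.5 to 20 µg of pooled sample, to find where both target and porin are linear, and a third to repeat it. Include that pool on every drought blot.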